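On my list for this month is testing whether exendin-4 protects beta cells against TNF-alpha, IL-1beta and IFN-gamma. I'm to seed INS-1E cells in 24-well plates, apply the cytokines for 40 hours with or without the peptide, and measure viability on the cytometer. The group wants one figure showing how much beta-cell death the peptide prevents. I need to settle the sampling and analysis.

I should collect every cell from each well, floating and attached, and run a straightforward viability count. Dead cells detach, so discarding the medium would make the cultures look healthier than they are.

Do I need a cell-type marker as well? With intact mouse islets I would, because these cytokines can kill non-beta cells along with beta cells, and total death mixes the two. INS-1E is a clonal beta-cell line, though. There are no other islet cell types in these wells, so any death I measure belongs to the line.

I'll run vehicle, peptide alone, cytokines alone and cytokines with peptide, after finding a cytokine dose that gives partial killing in these cells. A viability dye and a heat-killed control will define the dead gate, and beads will give me living cells per well. I'll repeat on separate passages and compare both dead fractions and living counts.

The usual assay answers the question. I'll report a reproducible reduction in death as protection of INS-1E beta cells, with no additional marker.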